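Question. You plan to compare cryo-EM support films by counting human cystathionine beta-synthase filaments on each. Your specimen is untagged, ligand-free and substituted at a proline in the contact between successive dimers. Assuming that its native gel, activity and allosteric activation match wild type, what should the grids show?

Answer. These assays report on parts, whereas the count depends on the whole, and sound parts can conceal failed assembly. In cells with faulty mitochondrial ribosomes, for instance, one respiratory subunit can blot normally although its complex is deficient.

Here dimers suffice for catalysis and activation, and oligomer bands do not establish long filaments in ice. We would expect too many filaments, and might blame the films for their absence.

The grids may well show almost nothing but dimers, though evidence is sparse and not every interface variant does this. The substitution's location and a lowered melting temperature are better guides than these assays. Compare thermal unfolding with wild type, pick dimer-sized single particles first without helical symmetry, and freeze wild type at the same concentration in the same buffer before judging any film.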